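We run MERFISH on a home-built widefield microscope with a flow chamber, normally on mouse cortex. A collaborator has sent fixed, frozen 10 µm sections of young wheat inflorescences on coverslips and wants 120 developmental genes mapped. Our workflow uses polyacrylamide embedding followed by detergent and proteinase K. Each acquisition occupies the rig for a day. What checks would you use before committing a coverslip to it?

Choose coverslips by reduced autofluorescence and distinct DAPI-stained nuclei. Your chemistry should leave cell walls behind whatever the microscope, so demanding the transparency of cleared cortex could reject good wheat. Compare DAPI-channel images at fixed settings before and after a 3–8 hour photobleach in 70% ethanol, ahead of hybridization. Digest embedded samples for one day at 47 °C, then keep them in enzyme-free clearing buffer at 37 °C for one to four days. Inspect again before run-day staining, adding 3 hours of bleaching if needed. No threshold is established, so calibrate against your first acquisitions.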